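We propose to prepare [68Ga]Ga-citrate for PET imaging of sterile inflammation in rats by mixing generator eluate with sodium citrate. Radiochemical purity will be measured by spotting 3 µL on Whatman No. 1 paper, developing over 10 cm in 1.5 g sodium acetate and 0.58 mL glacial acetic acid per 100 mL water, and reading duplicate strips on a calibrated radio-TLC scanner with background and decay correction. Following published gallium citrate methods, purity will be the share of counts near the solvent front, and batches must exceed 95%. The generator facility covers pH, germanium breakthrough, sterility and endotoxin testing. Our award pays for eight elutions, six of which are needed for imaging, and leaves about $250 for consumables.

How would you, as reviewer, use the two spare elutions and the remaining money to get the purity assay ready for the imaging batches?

Counts at the solvent front measure gallium citrate only if the likely impurities stay behind. Hydrolyzed, colloidal gallium should remain at the origin, but I am much less sure about gallium that has simply not bound citrate. The mobile phase is an acetate buffer near pH 5, and acetate is a weak gallium ligand present in enormous excess. It could carry uncomplexed gallium up the paper, allowing a vial containing no citrate to pass at 95%, though results on whether free gallium migrates this way differ between labs. Following a published recipe does not establish that separation with this eluate and paper.

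Duplicate strips, scanner calibration and decay correction make the counting reliable, but cannot distinguish species that travel together. Germanium breakthrough, sterility and endotoxin are covered by the facility and need none of this money. Citrate in excess should also bind gallium readily, so I expect the preparation itself to work. The weakness is that two more successful preparations would say nothing about whether the assay can recognize a failed one.

Each strip needs only 3 µL, so one elution can supply all the necessary comparisons, provided tubes and tanks are ready given the 68 minute half-life. I would divide the first into the normal citrate preparation, untreated eluate, eluate brought to the product's pH without citrate, and a portion neutralized and warmed to encourage colloid. Excess base should be avoided because it forms soluble gallate. All four would run in the proposed system and, alongside it, in one or two alternatives without acetate, such as saline or methanol and water on paper and iTLC-SG. The $250 should go on those solvents and a small supply of strips.

If the citrate-free samples stay well behind the product in the acetate system, the authors should keep it. Otherwise they should adopt whichever alternative separates them. The second elution should then confirm the chosen system on fresh product and controls, including about 5% and 10% impurity. Those levels are best assembled from separately developed strips scanned together, since excess citrate could bind an impurity spiked into the vial.

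I would support the six imaging batches on that basis. If no system distinguishes soluble uncomplexed gallium from the product, the result should be reported as a limit on colloid rather than as radiochemical purity.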